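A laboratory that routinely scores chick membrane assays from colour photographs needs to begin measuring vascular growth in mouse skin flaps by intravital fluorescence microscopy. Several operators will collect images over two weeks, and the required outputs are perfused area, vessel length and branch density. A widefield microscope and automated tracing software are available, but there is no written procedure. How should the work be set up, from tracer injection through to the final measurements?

Pilot the method on two or three mice, then fix a one-page procedure for all operators. The tracing software needs fresh validation, because settings for colour membrane photographs may not suit fluorescence.

1. Anaesthetise with about 1.5% isoflurane under the approved protocol, maintain 37°C, and hold the flap flat and moist without stretching it.
2. Take a background image, then inject 100 µL of 5% FITC-dextran (150 kDa) by tail vein. Use 2,000 kDa if leakage obscures vessels.
3. Image 2 to 10 minutes after injection at 5x or 10x, with fixed illumination, gain and unsaturated exposure.
4. Record three predefined fields each in the proximal, middle and distal flap, including unperfused areas. Save calibrated TIFFs and a short video to confirm flow.
5. Correct uneven illumination, segment the vessels, fill tiny holes, skeletonise and prune short spurs.
6. Decide whether capillaries count, then compare about ten varied fields with one person's blinded manual tracing, checking length and branching separately. Zoom in on the widest vessels for one centreline and one marker per fork, since a model trained on membrane photographs may trace them as meshes, inflating branch counts while length still agrees. Lock the settings if agreement is good. Otherwise, try AngioTool, train an ilastik classifier or count branches by hand.
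7. Report perfused vessel area as a percentage, length in mm/mm² and branch points per mm², with the mouse as the replicate.

Have all operators image the same pilot animal, and spread treatment groups across operators and days. A daily fluorescent reference slide will reveal illumination drift before it is mistaken for growth.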